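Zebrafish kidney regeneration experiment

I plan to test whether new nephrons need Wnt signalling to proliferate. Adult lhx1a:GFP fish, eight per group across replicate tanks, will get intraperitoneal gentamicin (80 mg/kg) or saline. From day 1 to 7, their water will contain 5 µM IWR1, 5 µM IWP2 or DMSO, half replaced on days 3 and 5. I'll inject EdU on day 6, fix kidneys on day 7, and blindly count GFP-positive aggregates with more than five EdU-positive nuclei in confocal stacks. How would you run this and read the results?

Gentamicin should induce lhx1a:GFP aggregates that are dividing briskly by days 6 to 7, while saline fish should have few. IWP2 blocks Wnt secretion and IWR1 promotes β-catenin destruction, so agreement between them is hard to attribute to one compound's side effect.

Could six days of exposure simply stop division throughout the kidney? That would require both drugs to act as general cytostatics or make the fish seriously ill, which is unlikely at 5 µM. Your stacks will also contain dividing kidney marrow cells, so a general shutdown, or a failed EdU injection, would be obvious as a loss of label around the aggregates. It does not call for a different design.

Run all three treatments in both injured and saline fish, randomise fish to tanks, match DMSO concentrations, and keep the EdU interval and imaged area constant. Count qualifying aggregates per unit area, recording total aggregates as you go to distinguish fewer aggregates from less division within them. Use one value per fish and account for tank in the analysis.

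Expect many EdU-rich aggregates in injured DMSO fish. If both inhibitors sharply reduce that count, with surrounding cells still labelled, conclude that new nephrons need Wnt signalling for their proliferative growth, with IWR1 implicating the canonical pathway. An effect of IWP2 alone would suggest non-canonical signalling or weak IWR1 inhibition, and unchanged counts would argue against a requirement only if Wnt target expression had fallen.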